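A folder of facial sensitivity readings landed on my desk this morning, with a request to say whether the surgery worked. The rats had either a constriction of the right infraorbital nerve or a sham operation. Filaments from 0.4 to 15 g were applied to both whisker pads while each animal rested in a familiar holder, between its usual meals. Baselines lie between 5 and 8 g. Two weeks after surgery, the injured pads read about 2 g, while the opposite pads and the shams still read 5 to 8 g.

Does anything here call for special handling? Facial readings need it when rats are kept rearing and eating from the hand to expose the chin. Thresholds can then average 16–32 g, which requires filaments up to 40 g. The uninjured side can also drift upward after surgery in that setup, opening a gap even though the injured side has not changed.

These animals were resting without food during testing, so feeding cannot have lifted their thresholds. The numbers agree, since the baselines sit comfortably inside the series and the opposite pads have stayed where they started. I have no reason to request heavier filaments or retrain anyone's rats.

I will do the standard analysis. I will take logs of the thresholds, calculate each rat's change from baseline on each side, and compare constricted animals with shams, treating the rat as the unit. The injured pad has fallen to roughly a third of its starting value. I will report that as mechanical hypersensitivity, with a confidence interval.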